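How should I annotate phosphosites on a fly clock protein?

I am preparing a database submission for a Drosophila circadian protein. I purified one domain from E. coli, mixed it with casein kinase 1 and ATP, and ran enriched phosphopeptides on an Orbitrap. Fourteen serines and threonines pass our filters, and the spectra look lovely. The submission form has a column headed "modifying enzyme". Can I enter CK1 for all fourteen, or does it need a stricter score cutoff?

For now, you can only report them as detected. No cutoff fills that column, because a phosphopeptide gives the same spectrum whatever phosphorylated it. Domains purified from E. coli can produce real identifications with no kinase supplied. Reports on how often this happens are mixed, so test your prep:

1. Split one batch into at least three tubes with ATP plus CK1 and three with ATP alone.
2. Add the same amount of β-casein to each, then digest, enrich, run and search them identically. Put blanks between injections.
3. Record how many runs show each residue, combining overlapping peptides.
4. Integrate its peaks in every file, even without an MS/MS match, and scale them to the casein.
5. Enter CK1 only where the signal is repeatedly higher with enzyme and the difference outweighs tube-to-tube variation. Submit the control results too.

Don't economise with a single negative tube. This background is patchy, and one control can easily miss half of it. If all the controls are empty, you can credit your reproducible sites to the CK1 preparation.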